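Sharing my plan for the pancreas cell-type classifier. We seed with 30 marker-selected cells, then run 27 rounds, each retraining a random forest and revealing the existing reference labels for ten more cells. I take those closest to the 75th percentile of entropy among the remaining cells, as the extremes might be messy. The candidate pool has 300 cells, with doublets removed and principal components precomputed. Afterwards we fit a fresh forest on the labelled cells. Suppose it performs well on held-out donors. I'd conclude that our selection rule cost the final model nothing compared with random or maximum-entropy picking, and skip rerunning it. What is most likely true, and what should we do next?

Good performance on held-out donors would not normally show that a selection rule cost nothing, since another rule might have done better. Picking near the 75th percentile of entropy could, for example, pass over rare cell types or the most informative boundary cells. Whether that matters depends on how the final training sets would differ.

The seed contains 30 cells, and 27 rounds of ten add 270, making 300. That is the entire candidate pool. Provided the seed comes from that pool, as the plan suggests, every rule ends with exactly the same labelled cells. Any cell passed over early is collected later, and the last round simply takes the ten that remain.

The order of selection could still matter if it left some trace in the final model. However, the labels are existing reference labels, so they cannot drift with the annotator's experience. The principal components are precomputed, so the features are the same under every rule. The final forest is fitted afresh and inherits nothing from earlier rounds. Row order may change the particular bootstrap samples, but that is ordinary random variation and gives no rule a systematic advantage.

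The conclusion is therefore almost certainly true, and it follows from the design regardless of the held-out score. That score supports the classifier, but says nothing about whether the rule saves labelling effort, which could only show at smaller budgets.

Go ahead and skip the reruns, after confirming that the final labelled set contains all 300 pool cells. If the seed was separate, 30 candidates would remain unlabelled and a small difference would be possible. Otherwise, report the model as trained on the full pool, with selection order irrelevant to the result.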